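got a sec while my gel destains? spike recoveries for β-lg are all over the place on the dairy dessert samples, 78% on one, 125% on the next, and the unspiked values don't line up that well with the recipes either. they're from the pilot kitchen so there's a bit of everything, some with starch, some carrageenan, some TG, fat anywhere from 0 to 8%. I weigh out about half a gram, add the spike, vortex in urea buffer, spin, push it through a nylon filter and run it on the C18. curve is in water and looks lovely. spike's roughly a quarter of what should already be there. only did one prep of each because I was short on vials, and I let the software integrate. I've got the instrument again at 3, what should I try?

Try a bigger spike with replicate preps, because that spread could easily be ordinary scatter. With a spike only a quarter of the native level, 5% error on each measurement becomes about 30 percentage points of recovery.

Before 3, overlay the existing traces and reintegrate with one consistent baseline, summing the β-lg variants. Then pick one simple dessert and one awkward one, and prepare each in triplicate, unspiked and spiked at one to two times the native level. That's twelve vials, so just do the awkward one if you're still short. Homogenise a good spoonful before weighing, and extract for an hour at room temperature in about ten volumes of fresh 8 M urea buffer with 20 mM DTT. Heated β-lg is disulfide-linked, so urea alone won't recover it all. Spin and draw from under the fat.

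Squeeze in a standard in the same urea buffer too, both filtered and just spun. Nylon binds protein, so if filtering lowers the area, switch to low-binding PVDF or PES. If the spun standard differs from your water curve, calibrate in the buffer.

If recoveries settle around 90 to 110%, the small spike was the main trouble. The recipe mismatch may remain, though, because good recovery of fresh spike doesn't prove you're extracting the cooked protein. Sort the unspiked results by ingredient and check the β-lg contents assumed in the recipes. Low values with starch or carrageenan suggest trapping, so dilute further and re-extract the pellet. Low values with fat call for better defatting.

The TG samples can go either way, since cross-linked casein can elute under β-lg, while cross-linked β-lg is lost from its peak even with DTT. Run them last with a blank afterwards, and look for a broad hump. If today's gel is reducing and has these desserts on it, check for material stuck near the wells and whether the 18 kDa band tracks your HPLC numbers.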